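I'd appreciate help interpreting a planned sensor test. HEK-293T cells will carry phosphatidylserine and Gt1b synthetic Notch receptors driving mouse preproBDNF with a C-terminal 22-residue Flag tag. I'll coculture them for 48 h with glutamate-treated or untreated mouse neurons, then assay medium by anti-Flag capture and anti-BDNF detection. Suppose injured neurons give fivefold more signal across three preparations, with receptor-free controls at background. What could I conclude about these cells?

Your sandwich assay requires Flag and BDNF on the same molecule, so native BDNF released by injured neurons won't register. The receptor-free controls being at background also indicate that neither neuronal debris nor receptor-independent expression accounts for the signal.

One might wonder whether a 22-residue C-terminal tag impairs BDNF folding or TrkB binding. To undermine this result, though, the tag would have to create a difference between the injured and untreated cocultures. Both use the same construct, so any penalty in folding or secretion should affect them alike, and detecting the product in the medium shows that enough gets out to measure. TrkB binding plays no part in the assay. It would become relevant in a later test of neuroprotection, which is a separate claim from whether the sensor works.

A fivefold increase across three preparations would therefore support the intended sensing and secretion response. You could conclude that these engineered cells respond to glutamate-injured neuronal cultures through their synthetic Notch system, releasing about five times as much tagged BDNF over 48 hours as they do with untreated neurons, counting both precursor and mature forms if your detection antibody recognises both.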